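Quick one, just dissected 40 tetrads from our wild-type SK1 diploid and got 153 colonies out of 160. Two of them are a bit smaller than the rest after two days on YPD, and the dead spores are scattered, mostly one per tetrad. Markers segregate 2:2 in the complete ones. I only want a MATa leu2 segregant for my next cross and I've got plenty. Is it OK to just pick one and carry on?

Yes, pick one and carry on. You have about 96% viability, which is normal for wild-type SK1, and scattered single deaths with 2:2 segregation give no reason for concern.

Choose a normal-sized MATa leu2 colony from a complete tetrad. Skip the two small ones, which may be petites or just slow to germinate. Streak it for single colonies, check that it grows on YP glycerol, since petites can cause sporulation trouble later, and freeze some in 15 to 25% glycerol. Keeping a second segregant as a spare costs almost nothing.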